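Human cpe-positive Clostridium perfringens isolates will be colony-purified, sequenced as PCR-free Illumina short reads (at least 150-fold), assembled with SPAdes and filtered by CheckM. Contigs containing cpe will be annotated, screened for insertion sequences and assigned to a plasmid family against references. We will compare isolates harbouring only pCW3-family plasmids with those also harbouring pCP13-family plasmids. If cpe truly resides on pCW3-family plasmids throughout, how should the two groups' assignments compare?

I start with what short-read assembly was built for: clonal, fairly evenly covered DNA that is mostly unique sequence. Colony purification supplies the clonality. C. perfringens is very AT-rich, but PCR-free libraries at 150-fold should keep coverage adequate.

Uniqueness is less secure. Insertion sequences flank cpe, and co-resident pCW3-family plasmids share a large backbone, so SPAdes may leave cpe on a short, unassignable contig. CheckM wouldn't notice, because it scores chromosomal markers. However, that limitation applies to both groups.

Would adding a pCP13-family plasmid make it worse? It would need to share long, nearly identical sequence with the cpe neighbourhood. The two families have distinct replication and conjugation regions, so their backbones should assemble separately. A shared insertion sequence or accessory gene such as cpb2 could occasionally break a contig or give an ambiguous match, but I see little reason for systematic joining of cpe to a pCP13 backbone.

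I therefore expect the groups to agree: assignable cpe contigs should be pCW3-family in both, with no real shift towards pCP13. I would base calls on backbone genes or diagnostic flanking sequence, and report contigs containing only cpe and mobile elements as unresolved.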